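A cell biologist would naturally assume that a protein which barely takes up a surface label has barely reached the surface. Mouse TMC1 can arrive there and still label poorly, probably because the label's attachment points lie against the membrane or are otherwise engaged. Any test that works by attachment can mistake an obstructed target for a missing one.

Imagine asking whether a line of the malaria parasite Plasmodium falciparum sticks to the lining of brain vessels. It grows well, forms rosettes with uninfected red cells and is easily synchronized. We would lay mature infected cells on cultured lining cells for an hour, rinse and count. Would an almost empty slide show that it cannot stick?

This test, too, needs two surfaces to meet, and anything between them lowers the score. Where TMC1 may be obstructed by its own membrane, the parasite's adhesive protein is probably obstructed by the rosette, a huddle of red cells around the infected one. An empty slide might mean that contact never happened.

Purifying the mature infected cells sounds sensible, but they then clump together. The better approach uses young parasites, called rings, which cannot yet rosette. Add them unpurified and let them mature overnight on the lining cells. Even hand rinsing can break the resulting attachment, so suspend the slide face down in warm medium for half an hour and let gravity remove the rest. Laboratories report mixed success, so try young and mature starts side by side, washed alike.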